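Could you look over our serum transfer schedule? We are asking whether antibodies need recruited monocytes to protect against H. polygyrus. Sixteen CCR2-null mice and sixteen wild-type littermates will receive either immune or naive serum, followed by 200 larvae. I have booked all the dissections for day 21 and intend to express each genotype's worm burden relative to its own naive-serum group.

Plan for the naive-serum knockouts to be missing by then. Without immunity, CCR2-null mice can suffer fatal gut bleeding when larvae emerge on days 7–9. Vaccinated knockouts can survive and clear worms, but serum may not do as well, so pilot both knockout arms with humane endpoints and close observation over days 6–10.

If mice are lost, take matched samples on days 5–6 to assess establishment. At day 21, compare immune-serum recipients across genotypes, provided they survive, with naive-serum wild types as your stated reference. Report survival for every arm.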